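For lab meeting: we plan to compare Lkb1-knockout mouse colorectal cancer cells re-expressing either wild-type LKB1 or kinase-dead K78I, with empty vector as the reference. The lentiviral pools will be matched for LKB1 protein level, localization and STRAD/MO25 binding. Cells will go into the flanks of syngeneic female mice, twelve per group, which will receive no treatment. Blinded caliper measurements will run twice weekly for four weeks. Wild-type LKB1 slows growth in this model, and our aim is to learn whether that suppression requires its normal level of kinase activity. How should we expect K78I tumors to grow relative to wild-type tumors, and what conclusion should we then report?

K78I disrupts the lysine that positions ATP, so it should greatly reduce phosphorylation of AMPK and the related kinases. Since LKB1's established suppressive functions run largely through these substrates, I expect K78I tumors to outgrow wild-type tumors and approach empty vector. What I need to settle is whether such a difference could have another cause.

A mutant might simply be unstable, misplaced or unable to assemble, but matching protein level, localization and STRAD/MO25 binding addresses that. An inactive kinase can act as a dominant negative, but these cells have no endogenous LKB1 to inhibit. It could still occupy substrates or partners, and the empty-vector arm would reveal any net growth beyond the null state. Residual activity is no obstacle either, because we are asking only whether the normal level is required.

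Lentiviral integration can alter growth, but pools average over insertion sites. Vector-encoded markers can provoke immunity in syngeneic mice, but a shared backbone puts that burden on every group. The substitution itself could conceivably create a new T-cell epitope, though that is unlikely for any one residue, and it would slow K78I tumors, so it could not explain the expected loss of suppression. The mice receive no inducer or drug that could act differently across groups. Blinding protects the caliper readings, and twelve mice per group is reasonable for a substantial effect.

I see little risk of a misleading positive result and would go ahead as planned. If wild type suppresses growth and K78I tumors grow significantly faster than wild type, we should report that full suppression in this model requires normal LKB1 kinase activity. Growth close to empty vector would indicate that most of the effect depends on it, while intermediate growth would leave residual catalysis and noncatalytic functions unresolved. If K78I unexpectedly suppresses as well as wild type, we should report that no requirement was detected, without claiming that catalysis is dispensable.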